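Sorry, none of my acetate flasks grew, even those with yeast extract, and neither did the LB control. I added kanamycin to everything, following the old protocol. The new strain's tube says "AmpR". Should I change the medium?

No, keep the medium. The kanamycin almost certainly killed your cells, since AmpR means ampicillin resistance and does not protect against it. That explains the LB control too, and it is an easy slip.

- Confirm the marker on the plasmid map, then streak from the original stock onto LB with 100 µg/mL ampicillin or carbenicillin.
- Remake the media with that antibiotic instead of kanamycin. Carbenicillin lasts better in slow acetate cultures.
- Streak a plain LB plate too. Growth only there suggests a missing plasmid or wrong label, while no growth on either means you need another stock.

Start the flasks from a fresh preculture at about OD 0.1, and allow two or three days on acetate.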